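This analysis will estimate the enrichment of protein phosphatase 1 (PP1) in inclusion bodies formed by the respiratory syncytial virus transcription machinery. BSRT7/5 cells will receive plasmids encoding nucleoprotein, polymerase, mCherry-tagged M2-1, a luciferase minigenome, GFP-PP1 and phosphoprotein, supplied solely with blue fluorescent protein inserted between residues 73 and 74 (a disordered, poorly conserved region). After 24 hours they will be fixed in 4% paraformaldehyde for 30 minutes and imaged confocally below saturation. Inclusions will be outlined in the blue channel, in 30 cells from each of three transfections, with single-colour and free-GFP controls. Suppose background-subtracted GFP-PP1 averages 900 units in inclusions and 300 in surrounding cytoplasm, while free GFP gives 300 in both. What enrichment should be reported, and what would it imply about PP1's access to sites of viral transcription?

Because the tagged phosphoprotein is the only P present, it is fair to ask whether the insertion disables it. It would have to abolish transcription or create PP1 binding to overturn your reading. A disordered, poorly conserved linker is a good place for a fluorescent protein, and this site leaves the nucleoprotein-binding ends, tetramerisation domain and polymerase-binding region intact. The PP1 and M2-1 docking sites lie just downstream but are also retained on a flexible chain. Some loss of activity is plausible, but inactivation is unlikely, and your luciferase reporter lets you check against untagged P and a polymerase-free control.

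The inclusions might also trap GFP nonspecifically or leak signal into the green channel. Either would have to supply 600 extra units. Free GFP is evenly distributed under the same fixation and imaging, and your single-colour controls cover bleed-through, so neither is a credible explanation.

Report a threefold enrichment of GFP-PP1 over surrounding cytoplasm (900/300), unchanged by normalising to the free-GFP ratio of one. This implies that PP1 enters and is selectively concentrated in the inclusions where viral transcription takes place, positioning it to act on substrates such as M2-1. The figure describes the localisation of expressed GFP-PP1 and does not measure its catalytic activity there.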